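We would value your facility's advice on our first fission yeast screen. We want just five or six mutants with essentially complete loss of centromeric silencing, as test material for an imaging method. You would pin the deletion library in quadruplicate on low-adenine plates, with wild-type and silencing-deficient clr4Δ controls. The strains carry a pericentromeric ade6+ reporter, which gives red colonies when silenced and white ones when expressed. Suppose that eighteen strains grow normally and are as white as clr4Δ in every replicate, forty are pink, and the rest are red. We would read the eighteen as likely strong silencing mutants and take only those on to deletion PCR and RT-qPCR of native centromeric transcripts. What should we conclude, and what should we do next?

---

White is the absence of a pigment, so I should consider how a colony could lose it with its centromeres still silent. When ade6 is off, an adenine pathway intermediate accumulates and becomes red pigment, with help from glutathione conjugation and transport into the vacuole. Deleting an earlier adenine enzyme would prevent that accumulation, and disrupting pigment handling could also make a colony pale.

Normal growth on low adenine argues somewhat against the upstream auxotrophs, though I would not trust pinned colony size to exclude them. Pigment mutants could certainly grow well, and quadruplicates would simply reproduce their colour. Some of the eighteen may therefore be impostors. But when I follow them into the planned RT-qPCR, their native centromeric transcripts remain low and they drop out. The same happens to a strain with a rearranged reporter or a stray functional ade6 copy. Deletion PCR deals with a misidentified well, so none of these needs an additional test.

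Could colour saturate before silencing is fully lost? It could, because a moderate amount of Ade6 may be enough to clear the intermediate. Again, transcript levels relative to clr4Δ will separate partial from essentially complete loss.

Then there are the strains left behind. The forty pinks may include real regulators, and requiring normal growth may exclude some strong but sick mutants. That would matter for a complete catalogue, but these people want only five or six test strains, and healthy ones will be easier to image. Are there likely to be enough? From my knowledge of fission yeast, the Clr4 complex and the RNA interference machinery include well over six nonessential genes whose loss strongly derepresses the repeats. Their recovery is not guaranteed, but eighteen white strains is a plausible number for that group plus a few impostors.

I am fairly confident that the proposed reading is right and will yield enough material. I will advise treating the eighteen as likely strong silencing mutants, taking only those through deletion PCR and RT-qPCR, and keeping the five or six closest to clr4Δ.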